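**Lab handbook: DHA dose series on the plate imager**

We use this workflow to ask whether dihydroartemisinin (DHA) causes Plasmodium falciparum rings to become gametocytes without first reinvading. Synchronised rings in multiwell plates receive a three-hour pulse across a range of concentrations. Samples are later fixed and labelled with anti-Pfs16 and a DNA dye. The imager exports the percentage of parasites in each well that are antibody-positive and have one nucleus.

Plotting that export as conversion could show induction at doses that yield no extra gametocytes. DHA can raise Pfs16 positivity in the exposed cycle without a matching rise in sexual development. Vehicle wells and antibody controls cannot rule this out, and stalled asexual parasites can pass the one-nucleus filter.

1. **Keep live wells for every condition.** Add N-acetylglucosamine after washout on day 0, so that asexual multiplication cannot distort the counts.
2. **Measure survival in parallel unblocked wells.** Use doses that most parasites survive, because heavy killing makes rates unreliable.
3. **Record each condition's total parasitaemia on day 1.** Do this before schizonts rupture, since the denominator must represent the exposed generation.
4. **Make Giemsa smears on day 4, about 96 hours after invasion.** Count D-shaped or elongated gametocytes per red cell and reject doubtful round forms. This step matters most because shape demonstrates development.
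5. **Calculate percentage conversion as 100 × day-4 gametocytaemia / day-1 parasitaemia.** List gametocytaemia beside it, because a smaller denominator alone can lift the rate.
6. **Image aliquots from those same wells at about 48 hours after invasion.** Add the egress inhibitor ML10 to these aliquots beforehand so that schizonts remain countable. Label the export "marker positivity".
7. **Smear treated and vehicle wells again later.** This catches delayed gametocytes. An early reporter such as gexp02, if available, helps reveal those that converted and then died.
8. **Compare treated-to-vehicle ratios across readouts at each dose.** Accept induction only when morphology or an independent reporter supports it, since Pfs16 alone leaves it unconfirmed.

The evidence for this mismatch is thin, and its cause and usual size are unknown. Step 8 shows whether it occurs in our line. A negative result applies only to rings within the treated cycle. Pfs16 remains a reasonable readout for plates scored in the following cycle.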